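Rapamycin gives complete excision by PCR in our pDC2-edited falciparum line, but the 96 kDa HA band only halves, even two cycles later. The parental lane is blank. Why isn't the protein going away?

It may already be gone. Many pDC2 plasmids encode 3xHA-Cas9, which can persist after selection and give a presumed fragment near 95 kDa, absent from the parent.

Check your map and look for full-length Cas9 near 168 kDa. Run stage-matched DMSO and rapamycin samples further, beside a line whose only HA protein is that Cas9 (confirm its 168 kDa band). A shared band unchanged by rapamycin is probably Cas9, so exclude it when quantifying. If the bands overlap, use a target-specific antibody or a verified Cas9-free clone.

If Cas9 is excluded, compare parasitaemia and Giemsa smears with the DMSO control.

1. If growth stalls, you are probably blotting stable protein in arrested or dead parasites. Treat tightly synchronised early rings, then harvest matched stages each cycle.
2. If growth continues, suspect another expressed copy, such as retained or integrated donor. Test by backbone PCR and tag qPCR. Reclone, first using 1 µM 5-fluorocytosine if the donor plasmid carries yFCU.
3. Excision may be less complete than it looks, because the short product amplifies preferentially. Use a primer inside the floxed region, with diluted untreated DNA to establish sensitivity.
4. A small excision could leave a similarly sized protein with HA still in frame. Check the predicted product, and flox more if so.

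By HA immunofluorescence, uniformly weaker staining then suggests carryover or continued expression, while a bright subset suggests unexcised parasites or episomes. Also blot a control dilution series, since saturation can disguise a large drop.

If the protein is simply long-lived, add a degron or use knock-sideways, provided it faces the cytosol.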